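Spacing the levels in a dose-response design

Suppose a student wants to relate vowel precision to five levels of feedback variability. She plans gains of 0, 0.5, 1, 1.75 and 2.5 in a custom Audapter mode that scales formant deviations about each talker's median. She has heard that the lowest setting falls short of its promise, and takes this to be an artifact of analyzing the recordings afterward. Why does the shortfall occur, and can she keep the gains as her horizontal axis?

At mid-vowel, gain 0 retains approximately half the measured deviation, whereas gain 2.5 delivers its nominal value on average. Offline analysis might account for part of the shortfall. More plausibly, real-time tracking and filtering introduce errors that are large compared with the deviations to be canceled. She has no grounds to dismiss the remainder as an artifact.

Her axis must come from recorded audio. For microphone and headphone signals alike, she measures F1 and F2 across 40–60% of the vowel, computes c = 1200 × log2(F / median) from the talker's baseline for that vowel, and takes D = sqrt(c1² + c2²). The dose is R = mean heard D / mean produced D, calculated for every talker at every level, including gain 1. Intermediate gains need their own measurements, since they may or may not match their settings.

She should pilot zero first and specify beforehand that talkers with R of at least 1 under attenuation are excluded. If zero yields about 0.5, she tries it as her half-variability level, spaces four more levels above it, confirms all five, and plots precision against R.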